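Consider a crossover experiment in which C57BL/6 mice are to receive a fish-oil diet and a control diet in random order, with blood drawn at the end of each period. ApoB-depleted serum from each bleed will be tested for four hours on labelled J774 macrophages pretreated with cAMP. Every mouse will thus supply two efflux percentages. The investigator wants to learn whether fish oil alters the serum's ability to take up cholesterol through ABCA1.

Both measurements on each mouse come from stimulated cells, so nothing in this design shows what stimulation contributes. With such serum, cAMP raises efflux by two percentage points or less and accounts for about a fifth of the total at most. Pairing the bleeds controls for stable differences between animals, but each value still consists mainly of efflux that needs no cAMP. A dietary change in that larger portion can mask a change in the increment or be mistaken for one.

Divide every bleed between cells pretreated for 16-18 hours with 0.3 mM cpt-cAMP and cells pretreated without it, using triplicate wells. Include serum-free blanks and lipid-free apoA-I in both conditions; apoA-I efflux should increase severalfold on induction. Express efflux as 100 × medium counts / (medium + cell counts), and remove the matching blank.

The treated value minus the untreated value is that bleed's ABCA1 proxy. Report it with both totals, retaining negative results. Finally, subtract each mouse's control-diet increment from its fish-oil increment, and test these changes with animals as replicates, allowing for diet period.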